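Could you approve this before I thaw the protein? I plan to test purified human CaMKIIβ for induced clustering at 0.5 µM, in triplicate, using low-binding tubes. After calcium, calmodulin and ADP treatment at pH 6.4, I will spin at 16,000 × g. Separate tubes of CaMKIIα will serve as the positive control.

Your control shows only that a strong response is detectable. A subtler one can lie wholly beneath the same test's threshold. In yeast, a moderate dose of the dye calcofluor on rich medium reveals full restoration of wall chitin, yet can miss partial restoration. Here α would pass handsomely while β looked falsely negative.

Please change the spin first. Most induced β clusters stay in solution at 16,000 × g, probably because they are smaller or less compact. Remove existing aggregates from the stock at 100,000 × g for 45 minutes at 4 °C. After induction, use 100,000 × g for 30 minutes, again cold, and treat non-induced tubes identically. Judge clustering by how far the pelleted share of total kinase exceeds that background.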